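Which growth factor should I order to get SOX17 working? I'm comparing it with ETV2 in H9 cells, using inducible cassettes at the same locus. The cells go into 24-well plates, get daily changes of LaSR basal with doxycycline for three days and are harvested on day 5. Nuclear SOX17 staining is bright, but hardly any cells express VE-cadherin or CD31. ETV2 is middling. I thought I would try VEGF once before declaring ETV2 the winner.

Try splitting the cells before you buy anything. With the same three days of doxycycline and no added growth factor, SOX17 cultures reseeded thinly can reach roughly four VE-cadherin-positive cells in ten, where untouched ones show almost none.

Two days into induction, make a suspension with Accutase and transfer it to laminin-511 fragment at about 18,000 cells/cm². Include 5 µM Y-27632 and keep the doxycycline on. Run unsplit and doxycycline-free wells beside these, as the evidence is mostly from one line and some lines gain VE-cadherin without splitting.

Do this for both cassettes in each of LaSR basal, mTeSR and plain DMEM/F12. Your ETV2 score may be an underestimate too, since that factor can convert nearly every cell in insulin-free DMEM/F12 with no passage. SOX17 will not necessarily favor the same medium.

If VE-cadherin then appears without CD31, add FGF2 at 25 ng/mL from day 2. Its main effect is on CD31, for which VEGF does little. Name a winner once you have percentages and converted cell counts for all six conditions.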